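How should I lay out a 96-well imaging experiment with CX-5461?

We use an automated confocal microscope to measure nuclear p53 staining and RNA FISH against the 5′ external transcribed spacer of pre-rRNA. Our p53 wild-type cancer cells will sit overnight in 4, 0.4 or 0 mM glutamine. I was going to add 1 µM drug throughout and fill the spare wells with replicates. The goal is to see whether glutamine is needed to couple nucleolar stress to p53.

Use the spare wells for a dose series at every glutamine level. Include vehicle, 1, 3 and 10 µM, and fix after 8 hours. If you can fit only one concentration in the glutamine-free wells, start with 10 µM.

A dose that works in fed cells may not deplete pre-rRNA in deprived ones, and p53 suppression can occur even at 0.4 mM glutamine. At 1 µM you could see dim p53 staining and call it uncoupling when the precursor never declined. This happens despite continued synthesis of uL5 and uL18, and it affects a microscope readout just as it does qPCR and blots.

Calculate integrated FISH intensity and p53 intensity per nucleus, summarise by well, and divide by vehicle at the same glutamine concentration. Pick the lowest dose that lowers FISH and raises p53. Uncoupling becomes plausible only where FISH drops and p53 stays flat.

Recovery near 10 µM has limited support, from cultured colorectal cells, so let your own curve decide. Add γH2AX staining and uL5/uL18 knockdown wells as well, since the drug also acts on topoisomerase II.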